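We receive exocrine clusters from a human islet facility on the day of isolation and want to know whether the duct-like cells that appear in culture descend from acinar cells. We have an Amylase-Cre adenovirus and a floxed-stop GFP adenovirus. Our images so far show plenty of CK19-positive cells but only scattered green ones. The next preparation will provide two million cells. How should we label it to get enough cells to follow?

The usual approach is to add both viruses at 37°C and lengthen the exposure if labelling is poor. Its flaw is that warmth rapidly makes acinar cells duct-like, silencing the promoter that drives Cre.

Consider how a green cell comes about. It must receive both vectors, then make enough Cre to remove the stop cassette. Roughly:

Labelled fraction = fraction receiving both vectors × chance that such a cell makes enough Cre.

A longer warm exposure helps the first term at the expense of the second. We therefore need conditions that allow delivery while preserving acinar identity, and 4°C does both. The cells probably accumulate vector in the cold and make Cre on rewarming, before the promoter fades. Excision is irreversible, so GFP no longer depends on amylase afterwards. Delivery still takes time, and three cold hours are unreliable. It follows that the exposure must be both cold and long.

1. On isolation day, wash the clusters twice in PBS, allowing five minutes for settling. Leave them intact.
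2. Resuspend in cold, serum-free Advanced RPMI with antibiotics.
3. Add each virus at 100 infectious units per cell. Stock volume is 100 × cell number ÷ infectious titre, so two million cells need 20 µL of a stock at 10¹⁰ units per mL.
4. **Incubate overnight at 4°C.**
5. Wash off free virus and add medium with 5% fetal bovine serum, about 10 mL per 100 µL of settled cells.
6. Culture at 37°C, feeding every other day.
7. Count GFP-positive cells per nucleus after about five warm days.

Expect up to roughly three cells in ten to be green if plated directly. The evidence is limited, so run a warm overnight portion from the same donor. Include constitutive GFP virus to check delivery and reporter alone to check leakiness, and confirm acinar specificity early, since rewarmed cells still lose amylase.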